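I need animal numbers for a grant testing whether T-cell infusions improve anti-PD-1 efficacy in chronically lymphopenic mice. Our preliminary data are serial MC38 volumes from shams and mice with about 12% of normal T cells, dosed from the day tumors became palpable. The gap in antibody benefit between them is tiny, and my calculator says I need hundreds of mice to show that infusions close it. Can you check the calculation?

Just-palpable MC38 tumors can respond to blockade even when most T cells are missing. Your data may therefore contain almost no deficit for infusions to repair, and extra mice will not create one.

Budget first for an isotype-controlled pilot of anti-PD-1 alone in both hosts, spanning several sizes including 100–200 mm³. Responses at that size are inconsistent across laboratories, so check yours.

If the hosts never diverge, pilot chemoradiotherapy on 100–150 mm³ thigh tumors. Give all arms 12 Gy locally and intraperitoneal cisplatin at 4 mg/kg on day 0, then intraperitoneal antibody or isotype at 10 mg/kg on days 2, 5 and 8. This probably makes T-cell expansion decisive, so that only shams benefit. The supporting evidence is modest, so require a clear sham benefit and a host difference before committing.

Fit a mixed model to log volume and estimate host × treatment × time. Simulate power for partial rescue of that gap, using the pilot's variances and a conservative effect. Disclose all pilot settings, and state in the aim whether blockade follows chemoradiotherapy.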